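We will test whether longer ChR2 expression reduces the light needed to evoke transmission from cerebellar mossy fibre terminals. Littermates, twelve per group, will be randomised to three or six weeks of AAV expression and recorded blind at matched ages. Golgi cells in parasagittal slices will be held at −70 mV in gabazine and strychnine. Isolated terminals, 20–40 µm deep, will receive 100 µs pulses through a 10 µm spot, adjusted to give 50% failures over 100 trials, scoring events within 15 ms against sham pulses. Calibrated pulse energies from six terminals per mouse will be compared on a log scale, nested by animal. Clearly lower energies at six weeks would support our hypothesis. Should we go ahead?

A 100 µs pulse is much shorter than the time ChR2 takes to close, so the channels effectively integrate the delivered photons and keep passing current after the flash. Pulse energy is therefore a sensible measure, and more channels should mean less energy to reach threshold. Near threshold, a terminal may fire several milliseconds late, which your 15 ms window accommodates, although results on such late responses differ between labs.

That window could also admit spontaneous currents or disynaptic input through granule cells, especially with inhibition blocked. Sham pulses measure the spontaneous contribution. A disynaptic response would still depend on release from the illuminated mossy fibre, so it would still report light-evoked transmission, and a single terminal is an inefficient way to recruit that route. Coupling between Golgi cells mostly contributes small, slow signals, while at −70 mV fast excitatory currents should stand out well.

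Failures can reflect either a terminal that did not fire or one that fired without releasing. This would matter if you were claiming a pure spike threshold, but your hypothesis concerns the light needed for transmission, which is what the 50% criterion measures. Likewise, it matters little whether the spike begins in the terminal or the adjoining axon.

Scattering and tissue maturation could both shift the threshold, but the narrow depth range, fixed spot and matched recording ages leave little room for a systematic difference. Age at injection necessarily differs when recording age is matched, though it is an unlikely explanation unless the earlier injections fall in early development. Finally, weakly expressing terminals may be harder to find at three weeks. Sampling the brighter ones would tend to shrink the predicted difference, as would toxicity from longer expression, so neither readily produces a false positive.

I would go ahead as planned. I am fairly confident that the remaining risks are small, and clearly lower energies at six weeks would support your hypothesis.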